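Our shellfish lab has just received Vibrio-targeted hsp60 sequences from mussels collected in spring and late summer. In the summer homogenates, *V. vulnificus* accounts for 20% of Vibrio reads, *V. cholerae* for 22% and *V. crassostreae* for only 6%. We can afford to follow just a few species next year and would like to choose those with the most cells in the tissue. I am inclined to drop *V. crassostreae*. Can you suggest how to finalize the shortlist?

Keep *V. crassostreae* for now, because it could outnumber either of the others. Its reads can fall severalfold short of its cell share, whereas *V. vulnificus* and *V. cholerae* are probably overstated about twofold at your levels. Their second hsp60 copy, one being on each chromosome, may be part of the reason, as may primer affinity. Copy number alone won't give you the correction.

1. Combine counted cells of your main mussel species in equal proportions and in several unequal ones.
2. Put these through your full protocol, starting before extraction, and merge each species' gene copies when tallying reads.
3. For the equal mixture, divide each read fraction by its known cell fraction to get an efficiency.
4. Divide the mussel read fractions by those efficiencies and normalize to 100%. Try high and low values for untested species.
5. Verify the calculation on the unequal mixtures, and drop a species only if its deficit exceeds the remaining error.

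These tendencies have not been confirmed in tissue and could differ or reverse with your assay, so let your own calibration decide.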